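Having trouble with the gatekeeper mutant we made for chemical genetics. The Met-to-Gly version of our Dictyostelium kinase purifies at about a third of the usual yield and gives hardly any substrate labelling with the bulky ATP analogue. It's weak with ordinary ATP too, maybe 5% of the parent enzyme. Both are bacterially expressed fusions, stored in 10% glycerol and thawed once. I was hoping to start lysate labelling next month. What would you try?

I'd make the Met-to-Ala version now. Low yield and weak activity with ordinary ATP suggest that glycine has destabilised the kinase, and alanine often restores activity while leaving room for an analogue.

1. Express Ala, Gly and parent together at 16 to 18°C and assay them fresh with ordinary ATP. If fresh Gly is much better, storage is contributing, so use 20% glycerol and snap-freeze.

2. Screen several analogues, such as N6-benzyl, phenethyl and furfuryl, because preferences vary. Use the form you'll label with, since kinases that accept an ATP analogue can still transfer thiophosphate poorly.

3. If Ala is also weak, add a second-site suppressor. Align your kinase with ones that tolerate small gatekeepers and look for differences in the N-lobe beta sheet, where introducing a beta-branched residue can help. Designing these now could save your start date.

Around 20 to 30% of parent activity can be enough if the analogue is used well. Pilot the best pair in lysate with parent and no-kinase controls, adding about 0.2 mM ATP and 1 to 3 mM GTP to reduce background.

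Should none work, use wild-type kinase on FSBA-treated, desalted lysate and identify candidate substrates by phosphoproteomics.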